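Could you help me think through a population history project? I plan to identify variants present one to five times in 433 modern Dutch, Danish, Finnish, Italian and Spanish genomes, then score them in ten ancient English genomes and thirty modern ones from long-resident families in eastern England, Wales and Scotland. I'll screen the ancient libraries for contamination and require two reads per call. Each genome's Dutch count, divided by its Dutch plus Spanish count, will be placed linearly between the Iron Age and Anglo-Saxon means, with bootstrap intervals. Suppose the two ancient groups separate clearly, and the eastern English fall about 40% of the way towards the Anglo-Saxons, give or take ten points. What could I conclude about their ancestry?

If this estimate turned out wrong despite clean libraries, I would first suspect the yardstick, since I am measuring sharing with Dutch and Spanish people instead of direct kinship. But both ancient groups are scored on that same yardstick. Changing references should mostly move the endpoints and the English together, and clear separation shows that this pair captures a useful difference. The ratio also largely cancels coverage differences, and should mix nearly linearly unless the groups' total sharing differs greatly. I doubt this would shift the answer beyond ten points, and substituting Danes or Italians would check it.

I would next suspect the assumption of two sources, which bootstrapping cannot test. Danish Viking ancestry would resemble Anglo-Saxon ancestry, while French ancestry could pull the other way. Overturning the result would require later migration to supply much of the signal. Some contribution is likely, but I would treat it mainly as a limit on dating the influx.

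I would conclude that these eastern English families derive roughly 40% of their ancestry, plausibly 30–50%, from people resembling the sampled Anglo-Saxons, assuming the remainder resembles the Iron Age group. That supports substantial immigration with mixing, although it may include later North Sea arrivals and does not describe all of England.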